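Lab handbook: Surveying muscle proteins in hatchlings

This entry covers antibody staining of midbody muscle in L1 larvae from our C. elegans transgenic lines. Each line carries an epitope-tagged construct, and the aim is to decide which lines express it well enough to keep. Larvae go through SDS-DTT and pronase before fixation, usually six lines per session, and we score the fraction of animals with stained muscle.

1. Pilot every line, because seemingly normal strains can require 7 minutes of pronase or 15–30. These times come from limited experience.
2. Examine 1–2 µL per tube every few minutes, because a common time can make slow lines look negative and shred fast ones.
3. Quench each tube with 900 µL of serum-containing L-15 once fragments and single cells start rising, so that tissue is opened but stays together.
4. Mark lines still intact at 30 minutes as unscored if they are blank, because antibody may never have reached the muscle.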